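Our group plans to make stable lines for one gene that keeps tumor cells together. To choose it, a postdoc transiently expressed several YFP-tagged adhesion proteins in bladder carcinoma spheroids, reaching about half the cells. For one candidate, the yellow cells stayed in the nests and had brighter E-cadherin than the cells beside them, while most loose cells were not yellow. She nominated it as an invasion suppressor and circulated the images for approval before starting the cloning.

The nomination should wait, because a gene that promotes escape could produce these same pictures. Expressing cells may hold their place while the cells around them lose E-cadherin and leave. Judged against those affected neighbors, they would look unusually cohesive.

She needs parallel YFP-only spheroids of comparable size and transfection rate. In each independent transfection, she should find the proportion of all cells that detach and subtract the YFP-only proportion. A suppressor should give a value reliably below zero. A value above zero means that the construct increases escape, however settled the yellow cells look. Next she should compare yellow with yellow and nonyellow with nonyellow across the two cultures to learn which cells changed.

E-cadherin needs those three comparisons too, at equivalent positions and exposures, with no normalization to adjacent cells. Vimentin and N-cadherin would help reveal a partial transition.

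Extra escape among nonyellow cells would suggest an influence on neighbors, although plasmid loss could also explain it. Tracking labeled, never-transfected cells mixed into each culture would separate those explanations.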